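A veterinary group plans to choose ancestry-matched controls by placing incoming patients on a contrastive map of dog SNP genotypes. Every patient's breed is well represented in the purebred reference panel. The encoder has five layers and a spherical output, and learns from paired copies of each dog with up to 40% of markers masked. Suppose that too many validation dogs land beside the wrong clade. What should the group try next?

Gaps in the reference panel would ordinarily be suspected first, but all the relevant breeds are well covered.

Notice instead that the two copies never contradict each other: wherever both show a value, it is the same value. Training of this kind gives no practice at treating slightly different examples as alike, and probably rewards memorising whatever makes each one unique.

A patient and a suitable control, however, disagree at many markers, as even littermates do. An encoder unused to disagreement may separate them, yielding mismatched controls and ancestry differences that could pass for disease associations. The tempting adjustment is to mask more, but even a ceiling of 99% fails to restore accuracy.

The group should change the kind of corruption, making allele flipping primary and masking secondary. Among strongly differentiated breeds, this cuts held-out error to roughly a quarter. For each view, draw a rate uniformly between about zero and 0.99, and alter that share of genotypes by one allele: 0 and 2 become 1, while 1 becomes 0 or 2 equally often. Mask afterward at a separate rate, retrain with several seeds, and score the validation dogs by their three nearest training neighbours.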